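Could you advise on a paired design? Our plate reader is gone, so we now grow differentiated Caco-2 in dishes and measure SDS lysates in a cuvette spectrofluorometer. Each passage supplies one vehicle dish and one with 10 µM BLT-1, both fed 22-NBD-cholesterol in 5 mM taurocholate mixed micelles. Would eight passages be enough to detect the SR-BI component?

Your NBD label matters more than your passage count. With this delivery, expect paired dishes to read alike on any instrument, even if SR-BI is active. Run a few pairs with 21-methylpyrenyl-cholesterol too (excitation 330 nm, emission 400 nm), where BLT-1 should remove well over half the signal. Calculate passages from the mean and variance of those paired differences.

Labs disagree about NBD, so confirm this locally. Before treating it as passive, test carriers, ezetimibe and transporter knockdown, since high-dose ezetimibe can reduce its uptake in Caco-2, as can SR-BI loss in mouse macrophages.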